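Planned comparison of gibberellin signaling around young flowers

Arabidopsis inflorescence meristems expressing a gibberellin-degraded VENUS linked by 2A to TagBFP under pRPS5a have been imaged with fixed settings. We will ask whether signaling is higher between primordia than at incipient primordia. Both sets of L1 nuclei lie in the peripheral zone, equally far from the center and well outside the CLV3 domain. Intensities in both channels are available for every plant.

This reporter design can overstate signaling in stem cells, because its VENUS/TagBFP ratio falls at the meristem center even without a degron. Comparing center with periphery therefore requires a baseline from a nondegradable line. All our nuclei are peripheral, where that baseline is nearly even, so we will use the ratios directly. For each plant, we will divide the median ratio between primordia by the median at incipient primordia, then bootstrap plants for a confidence interval on the mean. An interval below one will indicate higher signaling between primordia.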